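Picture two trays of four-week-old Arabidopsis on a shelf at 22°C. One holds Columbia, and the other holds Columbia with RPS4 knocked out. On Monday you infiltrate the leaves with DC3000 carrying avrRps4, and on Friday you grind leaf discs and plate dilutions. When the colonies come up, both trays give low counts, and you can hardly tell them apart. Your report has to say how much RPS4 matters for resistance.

You will be tempted to write that it hardly matters. But raise and infect those same lines at 24°C, and the knockout can be fully susceptible while wild type still resists. Both settings are perfectly ordinary for Arabidopsis. The cooler one simply permits a backup defense, supplied partly by a Columbia gene called SNC1, which gives out before RPS4 does. Don't overdo the warming, because at 28°C wild type fails as well.

So run both 22°C and 24°C, with a thermometer at leaf level and identical light and humidity. Give each genotype an empty-vector control. Subtract the mean log10 count with avrRps4 from the mean log10 count with empty vector, and you have protection. Subtract the knockout's protection from the wild type's, and you have what RPS4 alone provides at that temperature.

Experience with this window varies from lab to lab, so test it in your own chambers and repeat it. Then write the temperature and accession beside your answer, because it depends on both.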